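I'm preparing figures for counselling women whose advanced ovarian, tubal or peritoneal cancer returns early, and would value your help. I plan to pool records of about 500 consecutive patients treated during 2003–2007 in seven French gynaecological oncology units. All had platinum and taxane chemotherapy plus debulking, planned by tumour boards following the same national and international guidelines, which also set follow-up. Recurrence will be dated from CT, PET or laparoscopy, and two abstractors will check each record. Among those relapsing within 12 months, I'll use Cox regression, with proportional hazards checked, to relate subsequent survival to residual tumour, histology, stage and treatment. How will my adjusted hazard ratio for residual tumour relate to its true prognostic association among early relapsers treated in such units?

Pooling would distort the hazard ratio if units that left residual tumour more often also had substantially different survival after relapse for other reasons, such as different chemotherapy or much earlier detection of recurrence. Differences in early-relapse rates alone would mainly change how many patients each unit contributes.

Your units worked in one country over the same five years, with the same drug classes and shared guidelines for treatment and follow-up. Surgical completeness may vary, but that is captured by residual tumour itself. Remaining centre differences should be small beside the differences between patients, and stratifying the Cox model by unit is an easy confirmation. Consecutive inclusion and double-checked records also limit selection and recording errors.

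Your adjusted hazard ratio should therefore be a sound estimate of the prognostic association among early relapsers in such units, within ordinary sampling error. Measure survival from the date of relapse and present the confidence interval, whose width will depend on the number of deaths in that subgroup.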